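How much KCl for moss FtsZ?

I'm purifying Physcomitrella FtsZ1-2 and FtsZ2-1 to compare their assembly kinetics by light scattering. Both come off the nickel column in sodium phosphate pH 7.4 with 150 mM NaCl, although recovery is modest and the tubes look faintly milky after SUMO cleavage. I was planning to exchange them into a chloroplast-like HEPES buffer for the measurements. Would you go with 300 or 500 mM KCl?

**Best answer:** Neither. Salt helps many proteins dissolve, but it precipitates these two. Your bigger problem is pH: both aggregate around neutrality, which probably explains the milkiness, and copying the chloroplast won't cure it.

Run the kinetics in **37.5 mM glycine-KOH pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol**. Yes, I do mean pH 10.

I'd start again from cells, lysing straight into 50 mM glycine-KOH pH 9.5 with 100 mM KCl, 1 mM MgCl₂ and 5% glycerol. Drop the sodium salts, which inhibit these proteins, and put 0.5 mM GDP in the digest to stabilize them.

Then try 7.5 µM protein plus 5 mM GTP at 25 °C, reading at 350 nm. You need more than roughly 2 µM for assembly, and you shouldn't expect the signal to fall within ten minutes. Include a no-GTP sample and examine both by EM, since clumps also give a signal.

The recipe hasn't been widely tested, so try a small batch first. Also, don't present the rates as those inside a chloroplast.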